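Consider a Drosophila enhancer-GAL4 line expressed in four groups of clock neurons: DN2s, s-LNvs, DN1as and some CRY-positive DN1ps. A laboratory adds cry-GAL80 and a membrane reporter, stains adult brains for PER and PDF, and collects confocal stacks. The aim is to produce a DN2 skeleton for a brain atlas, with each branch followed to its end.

A cell makes reporter when enough of its GAL4 escapes repression. That probably depends on the relative amounts of GAL4 and GAL80, which native CRY expression does not tell us. An entire CRY-positive group can therefore stay bright while another goes dark.

Let P be the parent driver's cell types and S those actually silenced. The labeled types are L = P − S, and the image F is the union of their arbors. The obvious reading substitutes "all CRY-positive types" for S. Whenever repression fails, that makes L too small and hands the extra arbors to DN2s. No general failure rate is available to correct this, so S must be observed. The procedure follows.

1. Begin with L = P. Remove a type only when counterstained brains show its cells without reporter. Every later step depends on this one.

2. Since labeling can vary, inventory the somata in each brain by position and PER. Do not require DN2s to lack CRY, as one can be weakly positive.

3. Build U, the union of the labeled unwanted arbors, from known anatomy. The PDF-positive s-LNvs rise from the accessory medulla and end near the DN2 somata. DN1as branch around the calyx and in the posterior lateral horn, then descend beside the s-LNv tract. That descending fiber is often invisible, so its absence does not remove them from U.

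4. Take F − U as the provisional DN2 arbor, expecting a midline branch and a forward branch. Subtraction cannot resolve shared paths, so leave these unassigned. If DN1ps remain labeled, this may include the anterior loop.

5. Any fiber missed in U ends up in the remainder, so confirm the skeleton with independent, narrower drivers, especially its endings near the anterior optic tubercle. Inventory those lines too, and use a bright cytosolic reporter if they are weak.

If L verifiably contains only DN2s, U is empty and direct tracing suffices.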